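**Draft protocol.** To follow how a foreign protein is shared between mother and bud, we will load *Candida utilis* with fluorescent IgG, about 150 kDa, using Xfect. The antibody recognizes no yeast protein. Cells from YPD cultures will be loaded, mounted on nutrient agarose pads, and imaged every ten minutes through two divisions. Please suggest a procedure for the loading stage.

**Comments.** An antibody might disturb division by blocking its target, but yours has no target in these cells.

The harder decision concerns a structure that seems to stand in the cargo's way while also supporting the process under study. Sacrificing such a structure on a size argument is sure to change the specimen, whereas the improvement in access is only a guess.

If you removed the wall, you would disrupt normal budding and lose the behavior you want to film. There is no demonstrated need to. Xfect brings antibody into this yeast, and delivers the much heavier β-galactosidase to intact cells and spheroplasts about equally. Passage through the wall is unexplained. Buffer and culture age are more useful adjustments: the conditions below raise enzyme activity roughly two-and-a-half-fold over the standard PBS method, although the gain for IgG may differ.

1. Collect early-log cells, below OD600 1, and keep their walls intact.
2. Wash into 10 mM MES, pH 6.0, without salt, at about 4 × 10⁷ cells/mL.
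3. Complex 4–5 µg of antibody with Xfect for 30 minutes at room temperature, then incubate with cells for an hour, alongside a peptide-free control.
4. Wash with PBS, recover in YPD for 30 minutes at 30°C, and mount.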